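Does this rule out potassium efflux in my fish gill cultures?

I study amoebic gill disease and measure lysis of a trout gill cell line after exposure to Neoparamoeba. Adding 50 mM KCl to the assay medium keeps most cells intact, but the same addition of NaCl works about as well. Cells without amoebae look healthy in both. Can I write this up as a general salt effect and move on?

Both treatments are near complete protection, leaving no room to see whether KCl is stronger. NaCl can protect in its own right, as can choline chloride. Test all three at twofold intervals between roughly 1.5 and 50 mM added, alongside potassium sulfate at equal potassium. Fit the midpoint of each curve (IC50). If both controls need reliably higher concentrations while the two potassium salts agree, protection is potassium selective. Mammalian doses may not carry over to fish, so adjust the range if necessary. The salts could also be acting on your amoebae.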